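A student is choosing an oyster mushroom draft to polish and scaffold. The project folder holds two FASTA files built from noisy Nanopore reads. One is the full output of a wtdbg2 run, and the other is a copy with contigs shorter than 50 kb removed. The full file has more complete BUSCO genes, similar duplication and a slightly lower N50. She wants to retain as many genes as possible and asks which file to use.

Take the full file forward. This follows from what a second draft can supply: its possible completeness gain is roughly the number of BUSCO genes complete only in it, divided by the number searched. Separate wtdbg2 runs with ordinary and homopolymer-compressed seeds can build different contigs, making that numerator positive and a merge worth trying. Here, filtering produced the smaller file, so every contig in it already exists in the larger. It therefore contributes zero new genes and zero new joins. Its N50 rose only because short contigs were dropped.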